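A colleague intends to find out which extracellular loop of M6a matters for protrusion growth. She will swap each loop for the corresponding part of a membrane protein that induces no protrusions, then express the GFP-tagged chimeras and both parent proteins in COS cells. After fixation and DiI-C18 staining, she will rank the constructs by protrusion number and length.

Staining every construct with DiI seems even-handed, but it reveals only portions of fixed M6a tubules, so active chimeras could look weak. She should trace GFP, using the inactive parent as her control at matched expression and surface delivery. A shared stain would call for red tags plus NBD-C6-sphingomyelin, which covers tips better. Any antibody must follow fixation.

Because fixing can also trim or eliminate protrusions, she should measure GFP counts and lengths in several cells per construct, alive and again fixed. I recommend ranking on fixed GFP images if those measures hold, and ranking every construct live if either declines in any group.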